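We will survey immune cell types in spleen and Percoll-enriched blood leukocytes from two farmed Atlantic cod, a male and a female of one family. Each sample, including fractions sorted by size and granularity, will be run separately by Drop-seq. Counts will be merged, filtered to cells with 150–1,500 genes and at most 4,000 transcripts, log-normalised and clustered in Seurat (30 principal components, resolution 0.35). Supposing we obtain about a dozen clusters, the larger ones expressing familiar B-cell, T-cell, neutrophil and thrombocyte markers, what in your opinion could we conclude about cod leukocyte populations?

Because each sample is run separately, clusters could reflect fish or batch differences. However, such differences would more plausibly split one cell type than create coherent B-cell, T-cell, neutrophil and thrombocyte expression programmes, so they do not threaten the main identifications. Sorted fractions should contribute unevenly anyway, since they enrich for different cells. The exact cluster count depends on the resolution, and proportions in two enriched, related fish are not species averages.

We could conclude that cod spleen and blood leukocytes include transcriptionally distinct populations corresponding to these four major lineages, with candidate markers for each. Smaller clusters lacking recognisable markers would remain provisional cell types or states.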